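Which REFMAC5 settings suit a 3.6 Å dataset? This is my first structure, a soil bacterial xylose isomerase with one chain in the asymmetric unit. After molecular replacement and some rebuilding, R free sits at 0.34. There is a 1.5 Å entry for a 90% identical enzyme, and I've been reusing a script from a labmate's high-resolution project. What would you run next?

First make sure that script says MAKE HYDROGEN NO. People keep riding hydrogens because nothing extra gets refined, but beyond 3 Å they tend to add about half a point to REFMAC5's R free. Your version could behave differently, so try both ways if you're fighting clashes. Use WEIGHT AUTO too, as hand-picked weights usually lose.

Then do 40 cycles with ProSMART restraints from that 1.5 Å entry, jelly-body off. Feed the result into 20 cycles with jelly-body sigma 0.01, external restraints off. Combining them keeps tugging you towards the other enzyme.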